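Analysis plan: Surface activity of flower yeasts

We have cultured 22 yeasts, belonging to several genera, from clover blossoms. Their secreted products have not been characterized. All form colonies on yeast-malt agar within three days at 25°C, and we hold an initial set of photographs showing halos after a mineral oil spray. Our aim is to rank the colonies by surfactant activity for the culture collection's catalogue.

Rationale. Every yeast will be scored by both its halo and the spreading of its colony extract. Unrelated yeasts may make surfactants of very different solubility. A halo rewards those that move easily over agar, so a highly active colony could rank low, however many plates we spray. An extract drop removes the need for that movement. Evidence for such reversals is thin and their frequency in yeasts is unknown, so halo size will not be used to exclude anything.

Measurements.

1. We will spot 5 µL from each of three independent cultures onto two plates and incubate them together.
2. One plate will be misted and photographed immediately. Width will run from the colony margin to the halo margin.
3. Each colony on the other plate will be scraped into 500 µL of sterile water and vortexed for 10 seconds. Where growth differs, suspensions will be matched by optical density.
4. A 20 µL drop will be photographed after one minute on flat Parafilm. Controls will be water, 1% SDS and a nonproducer extract, which reveals spreading due to cells or medium.

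Analysis.

5. Diameters will be converted to relative spreading, defined as (sample − water) / (SDS − water). Extracts that plateau will be separated by twofold dilutions.
6. Each assay will yield its own ranking, with differences inside replicate error counted as ties.
7. We will plot spreading against width. Agreement will support one ranking. Strong spreading with a narrow halo will suggest retention at the colony, while the reverse will suggest loss into the agar or a dilute extract. Such yeasts will be retested, and their two scores will never be averaged.

Reporting. The catalogue will list drops as recoverable activity and halos as reach. "Inactive" will require two negative assays. Neither value is a concentration, and water may recover very hydrophobic products incompletely.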